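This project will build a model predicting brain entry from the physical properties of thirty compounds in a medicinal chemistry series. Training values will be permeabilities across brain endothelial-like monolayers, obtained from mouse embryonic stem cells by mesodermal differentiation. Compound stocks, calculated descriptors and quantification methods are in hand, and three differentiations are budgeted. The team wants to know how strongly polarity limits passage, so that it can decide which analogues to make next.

**Timing.** Only measurements from mature monolayers will enter the model. These cells tighten over roughly a week, so the 48-hour schedule common for human iPSC cultures will not be used. Early leakage would raise the values for poorly permeable compounds most, flattening the fitted relationship and making polarity seem less important than it is.

**Culture.** Twelve-well PET inserts (1 µm pores) will receive 80 µg/mL collagen IV and 20 µg/mL fibronectin. Laminin-511, though native to brain vessels, can be expected to yield about half the resistance. Strained cells will be seeded on day 0 at 1 × 10⁶/cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. The lower chamber will hold 1:1 endothelial and astrocyte-conditioned media with bFGF, retinoic acid, 1.4 µM hydrocortisone and, at seeding, 10 µM Y-27632. Media will be replaced daily, with retinoic acid throughout.

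**Eligibility.** Daily TEER will be computed as (resistance − blank resistance) × area. No batch will be rejected for low values on days 2–3. Transport is scheduled for day 7 or 8, followed by quantification, but each batch's plateau within days 5–10 will fix the date. Inserts below 300 Ω·cm² will be excluded. Because that limit comes from antibody work, it will be verified with a size-matched, non-transported control and sodium fluorescein, whose Pe should be about 3 × 10⁻⁷ cm/s.

**Analysis.** Papp will equal the receiver accumulation rate divided by the product of area and donor concentration. Pe will follow from 1/Pe = 1/Papp − 1/Pblank. Log Pe will be regressed on the descriptors, with differentiation as a blocking factor. Compounds indistinguishable from the leak control will be treated as upper bounds.

**Limitations.** The culture conditions have support from only one line and laboratory. A new line will first undergo a TEER time course, with laminin-211 as an alternative coating. Given the mixed endothelial–epithelial phenotype, predictions will require checking in vivo.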